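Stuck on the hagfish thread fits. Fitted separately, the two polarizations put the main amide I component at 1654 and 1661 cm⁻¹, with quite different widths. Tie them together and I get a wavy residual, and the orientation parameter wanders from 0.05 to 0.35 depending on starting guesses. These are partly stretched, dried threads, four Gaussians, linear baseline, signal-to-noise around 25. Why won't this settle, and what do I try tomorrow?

Most likely, your main component is two bands. Partly stretched threads contain α-helix near 1652 cm⁻¹, stronger along the thread, and β-sheet near 1668 cm⁻¹, stronger across it. Their changing mixture shifts the apparent peak, and at your signal-to-noise, four free Gaussians can trade area almost without penalty.

1. Subtract the two polarizations after correcting for instrument response. Opposite lobes near those positions support two bands. Check phenylalanine at 1003 cm⁻¹ too, because a shift there points to calibration.
2. Record unstretched and heavily stretched threads tomorrow to establish the helix and sheet positions and widths. Stretch them wet, then dry them like your samples.
3. Collect four times longer on the partly stretched threads to roughly double signal-to-noise. Use the same spot for both polarizations, since conversion can be patchy, and compare successive frames for damage.
4. Fit both polarizations together with those shapes fixed, one broad disordered component and nonnegative amplitudes. Include the side-chain bands near 1605 and 1615 cm⁻¹. If the residual waves lie in the wings, try pseudo-Voigt profiles and check the baseline anchors.
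5. Refit from 50 random starts, then shift the fixed centers by 2 cm⁻¹ to see how much your assumptions matter.

If orientation still moves by more than about 0.05, report polarization ratios for fixed helix and sheet windows instead. They mix the structures somewhat, but remain reproducible enough to compare strains.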